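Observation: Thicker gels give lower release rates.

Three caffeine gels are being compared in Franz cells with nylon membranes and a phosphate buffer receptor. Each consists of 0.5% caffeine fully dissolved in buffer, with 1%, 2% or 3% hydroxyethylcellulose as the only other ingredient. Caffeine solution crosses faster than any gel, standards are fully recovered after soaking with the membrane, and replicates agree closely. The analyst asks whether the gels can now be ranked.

The usual first move is to confirm that dissolved drug crosses readily without binding, then compare the formulations on that membrane. That is the right course here.

Those checks fall short when a poorly soluble drug is carried in lipid vesicles. The vesicles may associate with the membrane to an extent that depends on composition, so each formulation then needs its rate, lag and retention compared across membranes. These gels contain only buffer, thickener and dissolved caffeine. They have no vesicles to lodge on the nylon and hold drug there, so proceed with the existing data.

For each cell, calculate the cumulative amount per area as Q = (CV + vS)/A. Here C is the latest concentration, V the receptor volume, v the sample volume, S the total of previous concentrations and A the exposed area. Fit the straight part of Q against the square root of time, and compare the mean slopes with confidence intervals. Report the resulting order as release from the gels, without extending it to absorption through skin.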